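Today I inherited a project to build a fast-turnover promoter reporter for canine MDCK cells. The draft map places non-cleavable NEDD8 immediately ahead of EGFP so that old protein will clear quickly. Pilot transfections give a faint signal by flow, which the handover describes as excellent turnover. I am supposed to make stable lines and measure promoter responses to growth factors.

Faintness doesn't prove turnover. With NEDD8 directly on its N-terminus, GFP barely fluoresces in mammalian cells, so I could miss real increases. I'll add an eight-residue spacer, which should restore brightness while keeping degradation fast.

That fix is unproven in dog cells, so I'll force accumulation in ours with 10 µM MLN7243 for three hours. I'll divide the gain in mean fluorescence by the gain in linear-range GFP band intensity, comparing against a known fluorescent, destabilized GFP on the same blot. If mine is severalfold dimmer, I'll try another spacer.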